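Dear colleague,

A fly geneticist would naturally assume that the repressor GAL80 shuts off a transgene wherever its promoter is said to be active. Some neurons stay on, though, probably having made too little, and can drive a behaviour from which they were supposedly excluded.

Someone grafting fluorescent human progenitors into mouse brain would similarly expect every resulting neuron to glow. Some silence the reporter and go unrecorded, which may understate the graft's maturity. Both researchers have mistaken a tool's intended coverage for its actual coverage.

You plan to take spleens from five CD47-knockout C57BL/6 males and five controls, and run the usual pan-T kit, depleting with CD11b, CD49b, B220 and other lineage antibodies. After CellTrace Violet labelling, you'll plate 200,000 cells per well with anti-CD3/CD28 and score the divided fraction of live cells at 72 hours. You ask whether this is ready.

You too are counting on a tool to reach every member of a class, and any it overlooks will keep working under another name. Your overlooked cells are immature NK cells, whose division you would record as T-cell division. Extra GAL80 may help the fly geneticist, but extra cocktail won't help you, because these cells lack CD11b, CD49b and B220 altogether.

Knockout spleens contain more of them, roughly one to two million each, and they divide more than control NK cells in these cultures. So please add two stains before you start. Check every preparation for CD3, CD4, CD8 and NK1.1 before labelling, and adjust to 200,000 CD3+ cells per well. Then use the same panel at harvest, scoring division only in NK1.1-negative CD4+ and CD8+ cells.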